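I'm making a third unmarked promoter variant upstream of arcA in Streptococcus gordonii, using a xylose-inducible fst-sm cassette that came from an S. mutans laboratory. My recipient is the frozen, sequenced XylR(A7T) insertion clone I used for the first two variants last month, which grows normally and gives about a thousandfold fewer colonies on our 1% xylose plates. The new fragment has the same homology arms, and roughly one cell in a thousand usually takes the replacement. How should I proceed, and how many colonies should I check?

Transform that clone with the new fragment, plate on 1% xylose, and check about eight colonies as usual.

A cassette needs fresh testing when it enters a different species, strain or locus, or when its allele is uncertain. In those cases, one repressor residue can separate strong selection from none, and success in S. mutans would be little reassurance. You are returning to the very clone whose sequence and xylose response you already know, with the cassette at the same site. There is no reason to compare variants or rebuild anything.

Your own numbers set the workload. With replacement frequency f = 0.001 and fold reduction R = 1,000, the expected correct fraction is p = f/(f + 1/R), or one half. For a 95% chance of at least one hit, you need ln(0.05)/ln(1 − p) colonies, which rounds up to five. Eight leaves a comfortable margin.

Include your routine no-DNA control, patch the candidates to confirm loss of the resistance marker, and sequence across the promoter. If the new variant changes the phenotype, confirm that by restoring the original promoter.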